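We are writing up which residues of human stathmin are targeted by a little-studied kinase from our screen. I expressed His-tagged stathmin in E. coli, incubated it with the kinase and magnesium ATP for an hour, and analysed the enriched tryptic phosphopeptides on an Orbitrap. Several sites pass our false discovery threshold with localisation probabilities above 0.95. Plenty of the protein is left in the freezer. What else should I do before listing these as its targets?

So far you can say only that these sites were detected. Substrate from E. coli can yield phosphosites without added kinase, perhaps through host phosphorylation, contaminating enzymes or carryover, and enrichment brings traces into view. Your scores cannot distinguish those from targets. Background may make up as much as half a list, although findings are mixed across laboratories and you need to test your own stock.

1. Thaw one batch and set up at least three reactions with kinase and three with ATP but no kinase. This matters most. Background appears sporadically, and a site seen in a third of runs still escapes three controls about 30% of the time.

2. Add equal β-casein to each tube before digestion. Keep digestion, enrichment, acquisition and searching identical, and inject the controls first or put blanks between runs.

3. Record how many replicates of each condition show each site, combining all peptides that span it.

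4. Extract phosphopeptide areas from every run, including those lacking an identification. Normalise to β-casein and weigh the kinase-to-control ratio against replicate scatter.

5. Label a site kinase-dependent if it recurs with kinase and is absent from controls. One that occurs in controls but looks stronger with kinase is a possible target until quantification confirms the rise. An unchanged site cannot be attributed. Publish the control values alongside. If all controls are clean, assign the reproducible sites directly to your kinase preparation.

6. Test key residues with radiolabelled ATP, comparing wild type with alanine mutants, since this counts only new phosphate. Include substrate-only and kinase-only tubes. Inactive kinase will test for contaminating activity, and omitting ATP will show whether background predates the incubation.

Finally, inspect sequence coverage and probe gaps independently, for instance by immunoblot, because real targets can be missed. Calling any site preferred would require occupancy measurements, and relevance in cells needs cellular experiments.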